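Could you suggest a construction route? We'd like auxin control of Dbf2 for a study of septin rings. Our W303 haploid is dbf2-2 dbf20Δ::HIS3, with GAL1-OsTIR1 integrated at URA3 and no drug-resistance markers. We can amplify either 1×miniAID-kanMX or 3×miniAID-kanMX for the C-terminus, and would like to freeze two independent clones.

Marker swapping, the usual nuisance with these cassettes, isn't a concern, as you have no resident drug cassette.

Look instead at how little reserve your target has. An extension can hinder any protein, and one that is both defective and irreplaceable may not tolerate even a short one. Electrophysiologists find that certain rhodopsin pumps lose their current with just a little epitope on the end, possibly from obstruction or poor surface delivery. Your equivalent is miniAID on Dbf2-2, and without Dbf20 the price is the cell itself. You would lose the correct integrants and risk freezing mistargeted or suppressed ones.

Both cassettes are lethal in dbf2-2 dbf20Δ, before any auxin or OsTIR1 induction, probably because they weaken the kinase further. Begin by crossing in or integrating CDC14-TAB6-1, a dominant allele that loosens Cdc14 from the nucleolus and so partly bypasses Dbf2. Sequence it, transform with the three-repeat cassette, and select on YPD with G418 at 25°C. Freeze clones that retain the dbf2-2 mutations and fail at 30°C only on galactose plus auxin. Depleted cells can still split their septin rings, so put the bypass in all your controls.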